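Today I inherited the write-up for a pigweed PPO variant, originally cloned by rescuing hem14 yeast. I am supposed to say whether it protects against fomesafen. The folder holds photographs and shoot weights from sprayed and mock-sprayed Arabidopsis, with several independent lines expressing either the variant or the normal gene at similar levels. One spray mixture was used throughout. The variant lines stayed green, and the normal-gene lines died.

These weights arise because fomesafen enters leaves, blocks susceptible PPO and destroys tissue in the light. I would distrust survival on yeast plates where wild type also grew, since activity there depends on high doses and suitable pH, and fomesafen can fail regardless. But yeast served only for cloning here, and the spray killed the comparison plants. I can read survival normally. I will divide each line's sprayed weight by its mock-sprayed mean, compare the two genes using independent lines as replicates, and report protection at the rate applied.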